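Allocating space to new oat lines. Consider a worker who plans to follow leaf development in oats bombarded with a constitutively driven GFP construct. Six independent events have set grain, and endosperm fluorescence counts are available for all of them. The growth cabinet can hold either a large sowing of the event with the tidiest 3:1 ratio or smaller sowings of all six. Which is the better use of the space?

Sow all six. An endosperm ratio cannot establish expression in leaves. In bombarded emmer wheat with mostly multicopy inserts, fluorescent grains can yield dark seedlings, sometimes across a whole event, and oats may share that risk. Germinate about 30 positive grains per event, with some negative grains and wild type for comparison, and inspect the seedlings after about a week. Abandon events whose positive grains give mostly dark plants, and select individual seedlings where a few are dark. Rely on endosperm, with spot checks, only where all of them glow.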